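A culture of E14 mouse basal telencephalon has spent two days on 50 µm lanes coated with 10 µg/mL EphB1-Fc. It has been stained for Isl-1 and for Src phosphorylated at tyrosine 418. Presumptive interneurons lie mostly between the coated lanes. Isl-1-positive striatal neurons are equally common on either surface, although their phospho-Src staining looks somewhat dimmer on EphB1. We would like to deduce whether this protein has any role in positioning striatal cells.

Suppose a striatal neuron keeps migrating while its Src activity exceeds a threshold T. Let its baseline activity be S, and let coating concentration c remove a fraction f(c). It then stops only when S × (1 − f(c)) falls below T.

A modest reduction dims the staining but lets the cell walk off the lane, leaving an even distribution. Interneuron avoidance appears nowhere in this condition, so it cannot show that c is sufficient. The dimming suggests detection, and the next step is to increase c.

Accordingly, compare 50 µg/mL EphB1-Fc, clustered with 80 µg/mL anti-human IgG, against 10 µg/mL clustered with 30 µg/mL. Match Fc controls to each in molarity and antibody. From each population's somata per unit area, obtain D_on/(D_on + D_off). Crossing the threshold predicts a striatal value above 0.5, with interneurons below and controls near it.

This model is a simplification, and T is unknown, so the fivefold step may need adjusting. Test its central assumption by watching whether striatal neurons halt after entering a lane.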